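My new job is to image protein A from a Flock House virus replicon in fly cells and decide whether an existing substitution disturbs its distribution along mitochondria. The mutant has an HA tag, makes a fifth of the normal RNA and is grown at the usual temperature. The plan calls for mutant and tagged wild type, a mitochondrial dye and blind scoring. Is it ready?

I would be comparing a sluggish system with a vigorous one. When a process remodels its own surroundings, merely doing less of it can produce a different pattern.

This replicon remodels mitochondrial membranes, so any weak mutant might look odd, and I could wrongly report a targeting defect. That's only a suspicion borrowed from hepatitis C NS5A, where labs disagree, and I need to test it here. Nonreplicating expression can't decide alone, since some NS5A mutants cluster from plasmids but not in replicons.

So I'll first add two mutants from a functionally separate region that also make about a fifth of the RNA, confirming comparable RNA and protein A at fixation. I'll image everything together. Only if they look normal while mine differs will I say that low replication is insufficient to explain it. Any plasmid result, normal or abnormal, gets checked in replicating cells.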